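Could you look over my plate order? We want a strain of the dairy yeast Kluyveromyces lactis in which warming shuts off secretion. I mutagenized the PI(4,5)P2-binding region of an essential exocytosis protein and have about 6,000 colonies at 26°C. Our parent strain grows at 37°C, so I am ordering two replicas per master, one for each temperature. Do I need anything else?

Order a third replica per master and incubate it at 35°C during the initial screen. The hottest plate is not always the hardest test. Saccharomyces mutants with changes near a lipid-binding pocket can fail at 35°C while growing fairly well at 37°C, where extra PI(4,5)P2 may prop up the weakened protein. With two plates, you would never pick them.

Measure the temperature on each incubator shelf, then score after about two days. Save anything that grows at 26°C and fails on at least one warm replica, even if it looks fine at 37°C. Spot these isolates and the parent at 26, 30, 35, and 37°C, and confirm any recovery with fresh cultures.

Set your shutoff temperature where the chosen mutant grows worst, and check secretion there directly. Once you know its profile, that one temperature will do for routine work.

This behavior is known from very few alleles, and it may not occur in your species. Comparing your two warm replicas will show whether it does, so keep both.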